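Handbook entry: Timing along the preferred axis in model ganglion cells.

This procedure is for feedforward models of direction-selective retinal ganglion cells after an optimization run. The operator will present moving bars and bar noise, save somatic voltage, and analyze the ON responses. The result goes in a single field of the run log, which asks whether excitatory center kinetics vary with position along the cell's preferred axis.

Use the somatic space-time map. Individual inputs need mapping when the aim is to explain a cell's selectivity, because in these models differences in input size, surround or inhibition can produce it without a distinctive somatic feature. The log asks only about a gradient in excitatory center kinetics, which appears in the somatic map as a tilt.

1. Find the preferred direction from peak responses to bars moving in evenly spaced directions. The gradient is defined along this axis, so the remaining steps depend on it.

2. Orient the noise bars perpendicular to that axis. Each bar then samples one position along it, whereas parallel bars would mix the early and late locations.

3. Present independent black or white bars, 20 µm wide, at a fixed update interval within 20–200 ms. Independence allows the response at each position to be estimated separately from its neighbors.

4. Average the voltage after bright bar onset at each position, in 20 ms bins. Arrange the averages by position and delay to form the ON map.

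5. Build separate maps from the two halves of the run, and extend the run until they agree. This keeps sampling noise from being mistaken for a timing difference.

6. Compare time courses across positions with a clear center response, for example by plotting time to peak against position. A steady shift is the tilt being sought. Leave out the faint edges, where peak times are poorly defined.

7. Record the direction and size of the shift, and keep the wording specific to excitatory center kinetics. A spatial gradient can exist with or without a tilt, but it has no bearing on this field.

Enter a kinetic gradient as present when the tilt reproduces in both halves, and as not detected otherwise. The somatic recording is sufficient to complete the log.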